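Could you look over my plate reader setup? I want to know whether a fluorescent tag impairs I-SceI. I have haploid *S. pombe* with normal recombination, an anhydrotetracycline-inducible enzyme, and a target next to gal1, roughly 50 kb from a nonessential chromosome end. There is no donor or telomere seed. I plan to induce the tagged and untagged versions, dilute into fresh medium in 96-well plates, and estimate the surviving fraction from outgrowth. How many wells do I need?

Change the target before adding wells. Almost all cells survive cutting beside gal1, so outgrowth cannot tell you how many were cut, and a crippled fusion could match the untagged enzyme. Recombination at a repeat about 20 kb inward probably accounts for the rescue.

Put the target in the lys1 5′ UTR, where cutting greatly lowers survival, and induce with 9 μM anhydrotetracycline. Expect that roughly a quarter may still survive. Include uninduced, no-enzyme and no-site wells, calibrate the survival estimate against a Southern blot, and compare your two enzymes in that strain.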